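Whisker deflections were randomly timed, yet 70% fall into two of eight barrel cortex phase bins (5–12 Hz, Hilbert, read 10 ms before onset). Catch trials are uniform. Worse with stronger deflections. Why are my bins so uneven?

Almost certainly, the whisker-evoked response is leaking backwards into your phase estimate. Zero-phase filtering and the Hilbert transform both use later samples, and at 5–12 Hz their reach is hundreds of milliseconds, so reading 10 ms early offers no protection. The stereotyped response pulls trials towards one phase, which explains why stronger deflections are worse and catch trials are uniform.

The fix is to cut each raw trial just before onset, ahead of any filtering or downsampling, and estimate phase from that segment alone. Plain Hilbert is unreliable at the cut edge, so use forward prediction. Take the last second, bandpass it, trim roughly 100 ms of distorted edge, and fit an autoregressive model, starting around order 30 at 500 Hz. Predict to about 150 ms past onset, then read the Hilbert phase at −10 ms. Tune these settings on catch trials, where the uncut signal gives you a reference. An endpoint-corrected Hilbert transform is a good alternative with less tuning, and a forward-only filter will do if the rhythm is steady and you correct its phase lag.

For a quick confirmation, add your average evoked response to the raw catch trials and run your original analysis. The same two bins should fill up, increasingly so as you scale up the response.

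If clustering survives truncation, look at the unfiltered average for a piezo artefact or a response beginning before time zero. That would suggest your markers are late, so realign to the recorded actuator command and cut again.

Once fixed, each bin should hold about 12.5% of trials at every deflection strength. Recompute any dependence of response size or detection on phase, because this leakage can create such effects by itself.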